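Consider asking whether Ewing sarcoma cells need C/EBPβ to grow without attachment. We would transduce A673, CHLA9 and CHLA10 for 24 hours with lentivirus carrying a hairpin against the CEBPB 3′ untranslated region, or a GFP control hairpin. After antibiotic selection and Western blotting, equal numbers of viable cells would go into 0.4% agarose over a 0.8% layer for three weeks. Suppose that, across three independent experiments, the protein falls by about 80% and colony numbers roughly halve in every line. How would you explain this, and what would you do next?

An 80% knockdown with half as many colonies in three lines is a coherent result, and plating equal viable numbers makes unequal input an unlikely cause.

The hairpin could also silence another transcript. The GFP hairpin cannot test that, and the three lines would share most off-targets. An unintended target would need to account for most of a twofold loss, which is possible with a single hairpin. Still, C/EBPβ is demonstrably depleted and is a plausible regulator of growth and survival, so I would favour it while testing the attribution.

The cells might also simply divide more slowly under all conditions. Over three weeks, even modest slowing could leave many colonies below the counting threshold, so specificity for unattached growth remains open.

My working explanation is that C/EBPβ supports colony formation in soft agar, although partial knockdown cannot show that it is essential. Next, re-express a CEBPB coding sequence lacking the 3′ untranslated region, which will escape your hairpin, at near-normal levels beside an empty vector. Test the LAP*, LAP and LIP isoforms separately, since the hairpin depletes all three, and measure attached growth in parallel. I would expect an activating isoform to restore colonies, confirming an on-target effect.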